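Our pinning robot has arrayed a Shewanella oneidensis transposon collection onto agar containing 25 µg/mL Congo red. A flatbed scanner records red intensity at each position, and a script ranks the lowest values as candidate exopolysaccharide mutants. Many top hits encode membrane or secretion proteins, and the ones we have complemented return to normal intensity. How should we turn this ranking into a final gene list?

A scanner's red signal depends on how much grew as well as how much polysaccharide it made. Congo red at screening concentrations can inhibit envelope mutants, so your ranking may mix poor producers with dye-sensitive strains. Both kinds recover when complemented.

Repin the hits onto matched plates with and without dye, and record growth separately from color. Because a heavy pin deposit can mask cell death, follow with tenfold dilutions on both media in three replicates. Compute E = (CFU/mL with dye)/(CFU/mL without dye), then fold sensitivity = E(parent)/E(mutant).

Next, array the candidates on calcofluor white and, separately, trypan blue. Image calcofluor fluorescence under UV illumination. Adjust doses until growth is comparable and a known nonproducer is clearly distinguishable from the parent.

Give the final table separate columns for sensitivity and polysaccharide staining, since one gene can affect both. Accept polysaccharide hits when both additional stains are reduced. How often toxicity misleads such screens is not established, so test the membrane hits individually before discarding any.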